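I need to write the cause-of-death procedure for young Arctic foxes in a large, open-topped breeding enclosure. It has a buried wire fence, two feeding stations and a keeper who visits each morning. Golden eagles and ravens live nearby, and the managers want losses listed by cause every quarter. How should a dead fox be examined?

A body could lie accessible for nearly a day. Where evidence can be removed faster than it is inspected, obvious signs get lost and the cause behind them is underreported.

Birds can strip a fox in four hours, so a simple search for bleeding wounds could miss eagle kills and leave the managers seeing no need for overhead protection.

I'll put the mouth first, since feathers, probably acquired by biting back, can persist there. The keeper will note whether the jaws are closed, open them, photograph any feathers and remove them with clean forceps for identification. Next come wound swabs and skinning, concentrating on the back of the neck and shoulders regardless of the skull's condition. Talon wounds with hemorrhage will be entered as eagle predation, and eagle feathers in the mouth as probable unless another killer is indicated. Severed ribs alone, which a feeding eagle can leave, will be entered as undetermined.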